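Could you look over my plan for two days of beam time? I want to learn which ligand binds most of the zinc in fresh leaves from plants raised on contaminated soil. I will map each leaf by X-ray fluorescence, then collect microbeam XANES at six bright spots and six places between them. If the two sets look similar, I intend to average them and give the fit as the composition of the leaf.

Keep the twelve points, but add a bulk spectrum, because their agreement would not establish that the leaf is uniform. In zinc-rich spinach, points on and off hotspots can differ little, while hotspots resemble zinc histidine and ground leaf looks more like zinc malate. That is a reason to check your plants.

Since your conclusion is about the dominant ligand, follow the points with a spectrum of a broad intact area. Then grind that tissue and measure it again at the same beamline. Calibrate everything against zinc foil, as those two complexes have edges only about 1 eV apart. Compare successive scans for damage and use one set of standards.

If no mixture of your points reproduces the broad intact spectrum, they missed a pool, and longer counts on faint areas are the first thing to try. A change after grinding indicates a preparation artifact, so favour the intact spectrum. Agreement throughout supports calling the points representative.

Report each point with its relative zinc loading, and take the leaf's composition from the bulk measurement.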